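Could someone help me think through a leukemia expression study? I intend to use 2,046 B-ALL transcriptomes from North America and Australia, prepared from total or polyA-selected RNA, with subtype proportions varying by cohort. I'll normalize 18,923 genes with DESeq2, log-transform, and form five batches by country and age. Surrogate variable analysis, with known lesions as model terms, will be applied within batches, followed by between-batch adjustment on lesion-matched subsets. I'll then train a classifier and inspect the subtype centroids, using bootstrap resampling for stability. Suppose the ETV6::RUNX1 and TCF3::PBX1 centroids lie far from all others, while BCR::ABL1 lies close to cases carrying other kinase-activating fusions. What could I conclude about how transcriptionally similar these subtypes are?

The useful comparison is between the size of the subtype signals and what processing could add or remove. Five batches average about 400 cases each, so a subtype at 5% frequency contributes roughly 20 per batch and 100 overall. Sampling error in that overall centroid is about a tenth of the between-patient standard deviation per gene, whereas these lesions shift hundreds of genes, many severalfold.

Library chemistry is the largest technical competitor. Total and polyA RNA can differ severalfold for histone genes and many noncoding or intron-rich transcripts, and your batches don't explicitly separate them. However, such a strong, shared pattern is what surrogate variable analysis detects well. To create your result, chemistry would have to track subtype almost completely, which is unlikely for common lesions drawn from several cohorts.

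Lesion matching could also run short of cases, because ETV6::RUNX1 is rare in adults and BCR::ABL1 is uncommon in children. But batch offsets can be estimated from whichever subtypes are shared. With roughly 50 matched cases on each side, the error is about 0.2 standard deviations per gene, well below the main subtype effects.

Finally, protecting lesion labels during adjustment can exaggerate separation, and bootstrapping the corrected data won't reveal that. With groups this large, the inflation should be modest. Nor would it readily pull separately labelled kinase fusions towards BCR::ABL1.

You could therefore conclude that ETV6::RUNX1 and TCF3::PBX1 each have a distinctive expression programme, while BCR::ABL1 and the other kinase-fusion cases share much of theirs, consistent with the recognized Ph-like phenotype. Report this as relative similarity in your chosen gene space, since exact distances depend on scaling and classifier feature selection. Close centroids describe average profiles and don't by themselves establish identical signalling or drug sensitivity.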